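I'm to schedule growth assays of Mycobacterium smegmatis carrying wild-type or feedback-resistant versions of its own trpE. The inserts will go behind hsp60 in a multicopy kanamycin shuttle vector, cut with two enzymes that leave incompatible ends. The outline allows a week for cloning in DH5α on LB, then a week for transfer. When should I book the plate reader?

Empty vector is the usual cause of delay, but the incompatible ends should keep that low. I'm less easy about asking an intermediate host to carry an enzyme that is always expressed and has lost its brake. Such an enzyme can drain a shared precursor or pile up product, so the cells with the right plasmid may be the very ones that never form colonies.

Since hsp60 works in E. coli, my variants could be consuming DH5α's chorismate from the start. I might reach the booked day with only the control strain.

Feedback-resistant mycobacterial trpE behind hsp60 can fail entirely in DH5α while the wild type clones, probably through toxicity. I can't rely on LB or the missing partner subunit for protection. For M. smegmatis this is only a suspicion, so I'll put a little of each ligation into DH5α, where recovering the wild type alone would support it.

Most of each variant ligation I'll desalt and electroporate straight into M. smegmatis, plating everything on 25 µg/mL kanamycin. I'll make the competent cells first, allow three to five days for colonies, and book the reader once junction PCR and amplicon sequencing confirm the strains.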